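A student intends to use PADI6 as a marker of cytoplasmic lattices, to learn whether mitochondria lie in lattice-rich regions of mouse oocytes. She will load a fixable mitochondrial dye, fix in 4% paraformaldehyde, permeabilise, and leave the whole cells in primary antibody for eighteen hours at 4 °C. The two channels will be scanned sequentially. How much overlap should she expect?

The design assumes that a chilled preparation stays as it was left. Cold, however, does not halt every form of decay or rearrangement, and small changes accumulate. Neurophysiologists find that a frozen channel blocker, dendrotoxin, may lose strength over weeks for unknown reasons, making its target channels seem unimportant.

No common mechanism is implied, but her marker could likewise fail her with time. PADI6 staining can fade from the interior and concentrate at the cortex, probably because fixation leaves some protein mobile. Interior mitochondria would then appear to occupy lattice-free cytoplasm, and overlap would be underestimated.

This misleading ring can follow either extended staining or an overnight wait in buffer beforehand. She should therefore stain directly after permeabilising and washing, with one hour each of primary and secondary at room temperature. As the effect is not seen in all laboratories, she should compare these cells with some held overnight before staining, looking for lost interior signal before she calculates any overlap.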